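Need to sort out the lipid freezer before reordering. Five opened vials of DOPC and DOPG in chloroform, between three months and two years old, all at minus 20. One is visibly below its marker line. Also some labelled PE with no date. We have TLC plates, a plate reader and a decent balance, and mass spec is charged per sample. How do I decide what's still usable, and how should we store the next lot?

I'd discard the low vial and anything opened over a year ago, then check the rest by TLC. Evaporation means a poor seal, so oxidation is possible too. Mass spec is rarely worth it when replacement costs about the same.

- Run about 20 µg of each on silica in chloroform/methanol/water, 65:25:4, beside your newest stock, and stain with iodine. Reject any with streaks or extra spots, since lysolipid runs lower and fatty acid higher. TLC can miss early oxidation, so use fresh lipid for sensitive work.
- Check concentration by drying a measured volume to constant weight. You need about 5 mg on a 0.01 mg balance. Otherwise, use a total phosphorus assay on the plate reader.
- View the labelled PE plate before staining. Keep it if there is one fluorescent spot, and get its concentration from absorbance in methanol, using a solvent-resistant plate and correcting for path length.

For the next lot, buy small ampoules covering about six months. After opening, aliquot with a glass syringe into amber glass vials with PTFE-lined caps, flush with argon or nitrogen, and store at minus 20 °C. Warm them fully before opening to avoid condensation. Date each vial and weigh it after every use, so any evaporation shows at the next weighing.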